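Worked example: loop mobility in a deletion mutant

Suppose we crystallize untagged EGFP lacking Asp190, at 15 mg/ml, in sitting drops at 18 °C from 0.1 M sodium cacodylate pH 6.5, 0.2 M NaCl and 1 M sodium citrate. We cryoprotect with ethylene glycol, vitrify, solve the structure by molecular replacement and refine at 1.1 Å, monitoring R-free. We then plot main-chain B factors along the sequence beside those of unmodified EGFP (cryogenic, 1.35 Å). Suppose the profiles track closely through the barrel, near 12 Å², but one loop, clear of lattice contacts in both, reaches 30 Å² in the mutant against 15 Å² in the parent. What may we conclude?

B factors absorb lattice disorder, data scaling and refinement choices as well as molecular motion, so the first question is whether those contributions cancel between two crystals at different resolutions. The barrel supplies an internal reference. It sits near 12 Å² in both cryogenic structures, so no overall offset or scale factor can explain an extra 15 Å² in one loop. Different restraints or anisotropic treatment might contribute roughly a few Å², well short of the gap.

Local influences would not cancel in this way. Packing is the strongest candidate, but the loop is free of contacts in both crystals. A difference in mother liquor or cryoprotectant would have to act selectively on this loop, most plausibly through a bound molecule, which should be visible at these resolutions. Nothing given suggests one.

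The reasonable conclusion is that the loop is more disordered in the mutant, consistent with deletion of Asp190 increasing its flexibility while leaving the barrel's order unchanged. From B = 8π²⟨u²⟩, the apparent root-mean-square displacement along one direction rises from about 0.44 to 0.62 Å. Since vitrified crystals combine motion with trapped conformations, this indicates a broader spread of positions, without establishing the rate or amplitude of movement in solution.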